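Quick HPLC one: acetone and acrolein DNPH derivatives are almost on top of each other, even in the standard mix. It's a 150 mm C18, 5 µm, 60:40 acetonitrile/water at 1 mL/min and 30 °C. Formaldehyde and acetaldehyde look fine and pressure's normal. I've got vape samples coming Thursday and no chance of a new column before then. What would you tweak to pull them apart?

Try replacing some acetonitrile with THF, which changes the selectivity for this pair. Start near 50:40:10 water/acetonitrile/THF at 1 mL/min, equilibrate for 20 minutes and adjust from there. Use fresh, unstabilised HPLC grade, and check that any PEEK tubing and your seals tolerate it.

If you have no THF, or need more separation:

- Drop to 45 to 50% acetonitrile, then ramp up after the pair to clear later peaks.
- Compare 25 and 35 °C, watching the pressure.
- Inject 5 µL, or dilute with water to match the mobile phase, since neat acetonitrile broadens peaks.

Aim for a resolution of 1.5, and confirm the order with single standards, including propionaldehyde, which elutes nearby. Before Thursday, run a DNPH blank too, because stray lab acetone can swamp a small acrolein peak.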